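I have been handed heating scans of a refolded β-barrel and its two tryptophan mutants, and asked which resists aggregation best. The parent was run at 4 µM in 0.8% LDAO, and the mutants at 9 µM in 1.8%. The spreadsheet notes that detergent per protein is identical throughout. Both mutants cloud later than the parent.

I can't credit the mutations yet. Scaling up both components can itself lift the midpoint, apparently because detergent's protection outweighs the extra protein, even with micelles to spare. That isn't established for every barrel, so I'll test the parent twice: 4 to 20 µM at 0.8% LDAO, then 2.5 to 20 µM with LDAO rising proportionally from 0.5% to 4%. The first series could slope downward while the second climbs. For the ranking itself, I'll rerun all three proteins at identical concentrations and heating rate, probably 5 µM, 1% and 1°C/min.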